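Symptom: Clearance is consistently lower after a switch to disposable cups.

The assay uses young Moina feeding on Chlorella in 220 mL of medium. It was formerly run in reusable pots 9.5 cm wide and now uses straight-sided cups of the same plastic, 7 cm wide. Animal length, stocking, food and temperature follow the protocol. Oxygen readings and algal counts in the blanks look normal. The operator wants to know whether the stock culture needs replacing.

Action: Check the vessel before discarding the culture. Divide water depth by internal diameter, which gives about 0.33 for the pots and 0.82 for the cups. At equal volume, a higher ratio makes cladocerans swim more slowly and clear less. Normal oxygen and blanks do not exclude this, because the grazing itself changes. Test one batch of animals in both containers simultaneously, with about six grazed replicates and six blanks each. If clearance recovers in the pots, return to them or buy cups 9.5 cm wide to restore the original ratio.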